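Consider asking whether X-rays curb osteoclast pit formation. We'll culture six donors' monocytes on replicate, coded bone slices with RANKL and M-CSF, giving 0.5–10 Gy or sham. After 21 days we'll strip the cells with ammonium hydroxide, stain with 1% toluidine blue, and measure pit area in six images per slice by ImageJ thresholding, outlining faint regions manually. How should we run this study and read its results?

Toluidine blue darkens the matrix exposed where osteoclasts have dug, so once the cells are stripped, stained area measures the surface resorbed. We might wonder whether six images and some hand outlining could manufacture a radiation effect. For that, the errors would have to differ by dose, but our slices are coded and processed alike, so field choice and outlining cannot knowingly favour a group. Patchy resorption will add scatter, which averaging across images and replicate slices reduces. The measure is adequate for comparing pit formation.

We therefore split each donor's cells across sham and all doses, seed equally, image the same preset positions, and apply one thresholding rule before breaking the code. We average images within slices and slices within donors, giving six biological replicates, and compare each dose with its own donor's sham in a repeated-measures analysis.

A consistent fall in percentage pit area, especially one deepening with dose, means that X-rays curb pit formation in these cultures. Values close to sham, with narrow confidence intervals, mean little effect over this range.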